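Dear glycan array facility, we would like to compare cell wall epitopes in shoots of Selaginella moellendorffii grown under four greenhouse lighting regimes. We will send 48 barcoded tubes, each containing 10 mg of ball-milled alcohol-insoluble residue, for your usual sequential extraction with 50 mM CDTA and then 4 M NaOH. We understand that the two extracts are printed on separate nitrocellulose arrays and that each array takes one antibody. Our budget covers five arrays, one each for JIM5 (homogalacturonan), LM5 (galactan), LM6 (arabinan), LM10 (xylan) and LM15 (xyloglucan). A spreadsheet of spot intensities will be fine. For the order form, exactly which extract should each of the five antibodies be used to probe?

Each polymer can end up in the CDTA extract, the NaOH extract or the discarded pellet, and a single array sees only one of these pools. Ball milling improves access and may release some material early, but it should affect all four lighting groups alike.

Which pool will hold each epitope in a spikemoss? Xylan and xyloglucan associate with cellulose and generally need alkali, so LM10 and LM15 belong on NaOH. Sending the other three to CDTA assumes that removing calcium frees pectin here as it does in most land plants. For JIM5 that choice looks especially safe, because alkali strips the methyl esters it prefers, and nothing in that chemistry warns of an exception.

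This species is one, a fact learned only by extracting it. CDTA tends to release little of its homogalacturonan, galactan or arabinan epitopes. They appear mainly in NaOH, where JIM5 still gives a signal even after 4 M alkali. The cause has not been established, and the pattern rests on limited, semi-quantitative evidence. A JIM5 dot blot of both extracts would show whether these shoots follow it.

Put all five antibodies, JIM5, LM5, LM6, LM10 and LM15, on the NaOH extract, because pectin arrays printed from CDTA risk being too faint to compare. If the facility can spare a membrane strip, request that dot blot before printing.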